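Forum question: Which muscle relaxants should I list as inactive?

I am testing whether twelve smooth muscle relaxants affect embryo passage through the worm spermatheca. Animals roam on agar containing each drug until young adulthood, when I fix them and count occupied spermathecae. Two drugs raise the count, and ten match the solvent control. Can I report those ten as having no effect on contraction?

Best answer: Pursue the two, but leave the ten unresolved until you have movies. Your worms were roaming, and their movement may have squeezed embryos out of weakened spermathecae. With RNAi, a normal count can conceal frequent failure under immobilization. That evidence is limited, so test whether it applies to your drugs. Immobilize treated and solvent-only animals identically, and follow an early ovulation to exit or for 30 minutes, scoring unfinished transits as failures. Controls should nearly always succeed. List a drug as inactive at that dose only when counts and movies both look normal.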